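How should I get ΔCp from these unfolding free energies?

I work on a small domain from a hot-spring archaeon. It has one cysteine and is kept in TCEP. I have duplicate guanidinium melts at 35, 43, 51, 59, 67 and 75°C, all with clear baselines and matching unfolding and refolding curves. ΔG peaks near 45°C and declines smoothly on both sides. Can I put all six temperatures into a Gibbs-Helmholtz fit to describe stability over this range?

Each of your melts yields a ΔG by extrapolation to zero denaturant, and those values form an arch because the unfolded protein has a higher heat capacity than the folded one. The bend of that arch gives ΔCp, so yes, use all six.

The fit can mislead when it includes chilled samples whose apparent ΔG has flattened out, making ΔCp too small. Wild-type E. coli RNase H does this below 15°C, in a cysteine-dependent way. Your series starts at 35°C and bends down on both sides of its peak, so it contains no cold plateau to remove. Having a cysteine is no reason in itself to discard data.

Convert to kelvin and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], floating ΔCp, the peak temperature Ts and the enthalpy at that peak, ΔHs. Look over the residuals as usual, and bootstrap the replicates at each temperature for an uncertainty. Quote the result as applying from 35 to 75°C.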